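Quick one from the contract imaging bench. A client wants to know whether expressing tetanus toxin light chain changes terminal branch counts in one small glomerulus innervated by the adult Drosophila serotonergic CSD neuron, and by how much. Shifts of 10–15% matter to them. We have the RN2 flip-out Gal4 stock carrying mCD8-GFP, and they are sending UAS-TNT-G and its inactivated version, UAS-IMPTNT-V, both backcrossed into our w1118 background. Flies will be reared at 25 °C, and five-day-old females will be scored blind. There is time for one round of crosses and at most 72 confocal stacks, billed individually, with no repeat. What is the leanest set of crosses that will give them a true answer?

Start with what each comparison can tell us. Active toxin against inactive toxin asks whether cleaving synaptobrevin matters, provided the two lines are otherwise alike. The client has asked what expressing the toxin does, and the baseline for that is a neuron without it. Two crosses would answer both questions only if the inactive line left branching untouched.

That is a lot to assume at 10–15%. The inactive protein is still a foreign protein made throughout much of the neuron's development, and its transgene sits at a different insertion site. Backcrossing evens out the general background, but it cannot remove the insertion. If the inactive line lowered counts by 10% and the active line by 20%, we would report about 11%, with nothing to reveal the mistake. Crossing the driver to w1118 supplies the missing baseline, while the inactive line helps show whether any change requires the toxin's enzymatic activity.

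Next, consider what a third group costs. Suppose counts vary between flies by 15%. With 36 flies per group, the standard error of a difference is about 3.5%, and with 24 it is about 4.3%. A 15% shift would usually be detected either way, though a 10% shift could be missed. That modest loss is worth accepting when there is no repeat.

Other worries need no extra crosses. A second UAS transgene might dilute Gal4 and dim the GFP, but both toxin lines share that burden. Flies without the driver have no labelled neuron to count. Flip-out labelling is hit and miss, but brains can be screened before any stack is billed. Age, sex, temperature and blinding are already settled.

Cross the RN2 stock to UAS-TNT-G, UAS-IMPTNT-V and w1118 in parallel, and image 24 females from each, one stack per fly. Report the toxin's effect against the w1118 progeny with a confidence interval, showing the inactive line alongside. An effect of the inactive line is only a risk, but one you could not check afterwards. I am fairly confident this resolves 15%, and less sure about 10%.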